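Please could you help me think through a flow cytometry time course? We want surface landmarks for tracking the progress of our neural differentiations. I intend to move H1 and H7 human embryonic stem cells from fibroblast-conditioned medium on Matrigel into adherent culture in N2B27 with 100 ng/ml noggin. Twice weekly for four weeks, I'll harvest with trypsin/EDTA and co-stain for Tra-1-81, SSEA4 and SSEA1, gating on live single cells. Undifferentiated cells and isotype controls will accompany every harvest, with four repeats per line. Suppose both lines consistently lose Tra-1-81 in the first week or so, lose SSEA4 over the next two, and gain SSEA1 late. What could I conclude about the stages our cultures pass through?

My first thought is whether the harvest could manufacture this order. Tra-1-81 is a carbohydrate epitope carried on protein, whereas SSEA4 is on a glycolipid, so trypsin could in principle remove the first and spare the second. However, Tra-1-81 normally stains well after brief trypsinisation, and undifferentiated cells go through every harvest. If they stay bright, digestion would have to become almost completely selective for differentiating cells within a week. With comparable exposure times, I think that is unlikely.

Next I consider the labels. The usual Tra-1-81 and SSEA1 antibodies are both mouse IgM, so a shared secondary would confuse them. Direct conjugates avoid that, and cross-detection would make the signals rise and fall together, whereas here they are well separated in time.

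I also wonder whether the order belongs to this protocol. Noggin blocks BMP signalling, and leaving conditioned medium withdraws self-renewal signals, so another induction method could change the timing or even the sequence. That would matter for a claim about all neural differentiation, but you want landmarks for your own cultures, and agreement between H1 and H7 supports exactly that use.

I would conclude that your cultures pass reproducibly through four surface stages. They begin positive for both Tra-1-81 and SSEA4, become Tra-1-81-negative but SSEA4-positive at about a week, lose SSEA4 by about three weeks, and then gain SSEA1. Co-staining will show how many cells occupy each state and whether the last two transitions overlap, although it does not follow individual cells. These are sound landmarks for tracking progress under this protocol. Since SSEA1 is not exclusive to neural cells, I would check Pax6 or Sox1 once before naming the late population neural progenitors.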